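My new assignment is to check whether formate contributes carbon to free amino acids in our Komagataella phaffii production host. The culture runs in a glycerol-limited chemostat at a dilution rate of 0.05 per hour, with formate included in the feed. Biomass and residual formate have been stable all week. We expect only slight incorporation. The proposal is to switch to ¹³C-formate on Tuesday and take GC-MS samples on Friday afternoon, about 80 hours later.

Could waiting until Friday cost me signal? It can when non-growing yeast depend on formate for all their energy. They probably starve, assimilation stalls, and old unlabelled biomass dilutes the free pools, which makes a harvest at about one day safer.

Our cells receive glycerol continuously and grow at the dilution rate. They have another energy source, so that reason to stop early is absent. Eighty hours is four volume changes, enough to replace about 98% of the original biomass. Labelling should be close to a plateau, and I will keep the proposed schedule.

First I will collect replicate samples on the unlabelled formate feed as controls. Then I will swap in labelled formate at the same concentration, leaving everything else alone. Each day I will check biomass and residual formate. At steady state, specific consumption is the dilution rate times the difference between feed and residual concentrations, divided by biomass concentration.

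On Friday I will draw replicate samples straight into 60% methanol at about −27 °C, filter them fast, and extract the cells in hot 75% ethanol. The controls get identical handling.

For each fragment, I will correct the areas for natural isotopes apart from those of the metabolite's own carbons, then divide each isotopologue by the summed area. A fragment stays in the analysis only if its control lies within 5% of the theoretical pattern. My measure of labelling is control M+0 minus labelled M+0, and it has to beat both the observed control error and the spread of the replicates.

Serine and methionine come first. If their fragments without the carboxyl carbon carry label, I have support for direct formate incorporation. If only the carboxyl position is labelled, recaptured ¹³CO₂ could explain it. I can go ahead and book the instrument.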